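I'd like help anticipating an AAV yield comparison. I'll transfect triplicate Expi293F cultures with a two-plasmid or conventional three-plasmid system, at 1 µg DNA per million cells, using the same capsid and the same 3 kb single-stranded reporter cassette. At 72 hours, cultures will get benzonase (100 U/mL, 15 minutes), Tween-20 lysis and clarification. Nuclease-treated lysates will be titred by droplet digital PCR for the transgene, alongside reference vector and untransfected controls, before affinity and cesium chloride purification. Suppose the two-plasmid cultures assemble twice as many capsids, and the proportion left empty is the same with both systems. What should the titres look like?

Droplet digital PCR counts nuclease-protected genomes, so twice as many capsids with the same fraction filled means twice as many templates. A short amplicon also counts truncated genomes that retain the target, but that would distort the ratio only if one system packaged a much larger share of them. Truncation depends mainly on genome length and structure, and both systems use the same 3 kb cassette, well below the roughly 4.7 kb limit, with the same capsid and processing. Any overcount should therefore be similar in both. Expect the two-plasmid lysates to contain about twice as many vector genomes per mL as the three-plasmid lysates, with untransfected controls at background.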